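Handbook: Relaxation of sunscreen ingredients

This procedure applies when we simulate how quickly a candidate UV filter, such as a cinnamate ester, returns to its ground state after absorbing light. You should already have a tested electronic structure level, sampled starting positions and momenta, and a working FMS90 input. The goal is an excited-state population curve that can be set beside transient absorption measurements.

1. Set omax to 0.5. A child's absolute overlap with its parent must exceed omax at spawning, yet its overlaps with existing functions must fall below omax after back-propagation. Raising it to enlarge the basis therefore backfires. Both 0.9 and 0.1 can block useful spawns and make a filter look sluggish.
2. Plot coupling magnitudes from a few low-threshold pilots, and place csthresh at the onset of the peaks. Take care here, because missed peaks can change populations greatly. This setting does converge when lowered.
3. Use poptospawn of 0.01 or less, since values above about 0.1 can trap population. Retain the standard Gaussian widths, which are already optimized.
4. Repeat identical initial conditions with omax at 0.4 and 0.6, because this empirical range rests on few systems. If the curves separate, count accepted spawns and find which test refused the rest. Conserved norm and energy cannot reveal those losses.
5. Report the mid-range curve. Leave extreme omax settings out of error bars, because their slower decay is probably artificial.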